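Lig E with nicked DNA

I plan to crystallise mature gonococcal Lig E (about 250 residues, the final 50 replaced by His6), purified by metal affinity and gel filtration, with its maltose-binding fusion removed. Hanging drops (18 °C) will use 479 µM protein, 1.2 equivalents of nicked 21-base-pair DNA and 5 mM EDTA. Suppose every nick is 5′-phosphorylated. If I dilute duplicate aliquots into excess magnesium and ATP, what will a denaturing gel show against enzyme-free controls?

A nick-sealing assay assumes a ligase with both core domains intact, so I would first check what your construct retains. A terminal His6 is small and usually flexible, and is unlikely by itself to disturb folding or DNA binding. Yours, however, replaces 50 residues.

That trimming suits proteins with disposable tails, but Lig E is already a minimal ligase, comprising an adenylation domain and a C-terminal OB domain of roughly 80 residues. You would remove over half of that small barrel, which grips the duplex and supports enzyme adenylation. The remainder is unlikely to fold, even if the protein looks respectable on gel filtration.

EDTA is a lesser concern, since excess magnesium reverses its inhibition. Nearly stoichiometric enzyme could reveal slight residual activity, but is unlikely to compensate for the broken domain.

I expect both aliquots to look essentially like the enzyme-free controls, with the short strands remaining and little or no new 21-nucleotide product. Label a nicked-strand fragment so that the intact complementary strand cannot be mistaken for product. Before setting drops, restore the final 50 residues, append the tag or make it cleavable, and compare both constructs in this assay.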